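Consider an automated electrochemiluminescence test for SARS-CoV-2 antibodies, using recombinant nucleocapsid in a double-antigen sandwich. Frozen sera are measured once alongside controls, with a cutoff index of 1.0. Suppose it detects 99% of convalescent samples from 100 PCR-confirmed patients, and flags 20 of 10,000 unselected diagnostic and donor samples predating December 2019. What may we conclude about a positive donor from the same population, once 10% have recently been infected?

The light in this assay comes from labelled nucleocapsid bridged to captured nucleocapsid, so I am detecting anything that links the two, normally an antibody. I first wonder whether antibodies to the common-cold coronaviruses could do that, since their nucleocapsids are related and most adults have been exposed.

The samples from before December 2019 show me what happens when SARS-CoV-2 antibody is absent. They would have been rich in common-cold antibodies, yet only 20 of 10,000 were flagged. That 0.2% already includes cross-reactivity, along with interference from antibodies against assay components. To pull the predictive value down to even 90%, the false-positive rate would have to reach about 1.2%, six times the observed figure. I see no reason to expect that in the same population.

Next I ask what could hide a true signal. Very recent infections may not have produced antibody yet, and mild ones may produce less than those in the convalescent panel, so 99% could be optimistic for donors. But even at 80% sensitivity, the predictive value would be about 97.8%. This matters much more for interpreting a negative result than a positive one.

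Now I can count. Among 10,000 donors, 1,000 have been infected and about 990 of them test positive. Of the other 9,000, about 18 test positive. The predictive value is therefore 990/1,008.

I conclude that a positive donor has about a 98% probability of having been infected with SARS-CoV-2, with roughly one positive in 55 being false. The result does not establish when infection occurred, or whether the donor is infectious or protected.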